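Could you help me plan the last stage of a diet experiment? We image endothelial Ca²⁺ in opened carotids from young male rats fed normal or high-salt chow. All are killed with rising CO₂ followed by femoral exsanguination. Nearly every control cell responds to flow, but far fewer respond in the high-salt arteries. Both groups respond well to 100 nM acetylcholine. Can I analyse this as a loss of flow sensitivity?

Yes, go ahead. A weak flow response with a healthy acetylcholine response can be an artefact when rats are killed with certain pentobarbital products, whose effect outlasts washing. Your rats were killed with CO₂, so that cause is absent, and your controls show that the preparation senses flow. You need no extra animals to compare euthanasia methods.

1. Confirm that both groups received the same shear, around 2–2.5 dyn/cm². Use 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h in cm. Measure the gap from the endothelial surface.
2. Apply one response threshold to every recording, with the diet labels hidden.
3. For each rat, calculate the percentage of cells responding to flow and, separately, to acetylcholine.
4. Compare the diets with the rat as the experimental unit, and give each difference with its confidence interval.

If the difference holds at matched shear, report that high salt reduced flow-evoked Ca²⁺ signalling while the cells remained responsive to applied acetylcholine. State the euthanasia method as you normally would.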